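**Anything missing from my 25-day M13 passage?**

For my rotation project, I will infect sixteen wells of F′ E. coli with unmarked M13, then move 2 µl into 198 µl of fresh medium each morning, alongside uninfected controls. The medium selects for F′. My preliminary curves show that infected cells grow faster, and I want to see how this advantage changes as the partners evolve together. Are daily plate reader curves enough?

**Best answer**

No. Most wells could lose M13 despite the growth advantage and F′ selection, probably because some daughters inherit no phage. They can keep growing fast afterward, so curves won't warn you.

Supply about 1% new hosts daily, including to controls. Mix 196 µl of medium, 2 µl of yesterday's culture, and 2 µl of a 1:100 dilution of uninfected ancestor, freshly grown from frozen stock to a similar density. Every fifth passage, including the last, spot each well's filtrate on a lawn of susceptible ancestor, and follow negatives with PCR for phage genes.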